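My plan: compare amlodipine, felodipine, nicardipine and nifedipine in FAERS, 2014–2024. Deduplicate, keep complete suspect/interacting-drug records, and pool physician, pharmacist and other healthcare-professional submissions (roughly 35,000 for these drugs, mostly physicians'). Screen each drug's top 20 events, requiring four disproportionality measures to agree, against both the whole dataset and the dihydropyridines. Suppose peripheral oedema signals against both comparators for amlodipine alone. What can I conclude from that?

Disproportionality compares an event's share of one drug's reports with its share of the comparator's. The whole dataset shows whether oedema stands out generally, and the class comparison shows whether it stands out among related drugs. The four measures use the same counts, so their agreement is not independent replication.

Could pooling professions create the signal? They would need to differ greatly both in how often they report oedema and in which of these drugs they report. Physicians supply most of the records, and ankle swelling is a visible, familiar effect that all these professions recognise. Their mix might nudge the ratios but is unlikely to produce both signals, so pooling is reasonable.

I can conclude that peripheral oedema is disproportionately reported with amlodipine, both overall and within this class, and that it alone of the four meets both criteria. This fits its known precapillary vasodilation. The other three can still cause oedema, and without numbers of patients treated, the finding describes reporting and does not measure incidence.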